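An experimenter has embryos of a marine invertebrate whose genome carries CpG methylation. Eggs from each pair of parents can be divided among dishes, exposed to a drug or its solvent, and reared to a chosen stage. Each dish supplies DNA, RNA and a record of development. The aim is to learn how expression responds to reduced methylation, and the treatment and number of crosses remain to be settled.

Start from what the drug does. A cytidine analog enters replicating DNA and traps methyltransferases there. This both reduces methylation and creates harmful lesions. The balance varies unpredictably, even between related species, so mammalian potency cannot identify a usable drug, and deformity cannot demonstrate demethylation.

It follows that compounds must be compared in the embryos themselves, with harm and methylation measured separately. Include zebularine at 10, 25, 50 and 100 µM, and the non-nucleoside GSK-3484862 near 5 µM. Evidence for either covers few species.

For at least three crosses, run shallow enzymatic methyl sequencing with conversion controls and calculate m = methylated CpG calls / all CpG calls. Siblings share a baseline, so each cross's loss is m(solvent) − m(treated). Keep the lowest dose giving consistent loss while preserving gastrulation and body plan.

If losses have mean d and standard deviation s, their standard error over n crosses is s/√n. Reaching 80% power requires d to span about 2.8 standard errors. With a small-sample allowance, n ≈ 8(s/d)² + 2. Use the observed d, since assuming methylation will halve can leave far too few crosses.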